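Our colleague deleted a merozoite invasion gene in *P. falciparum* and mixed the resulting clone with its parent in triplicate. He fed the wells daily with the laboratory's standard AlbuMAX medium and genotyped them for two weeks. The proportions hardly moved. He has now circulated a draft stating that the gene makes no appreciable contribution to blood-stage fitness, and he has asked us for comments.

Published now, that sentence could label a seriously impaired parasite as healthy. The supplement can decide how much a missing ligand matters, and a cost near the detection limit in AlbuMAX can be close to ten times greater in human serum. His triplicates all share one supplement, so their agreement cannot settle this. The mechanism is unknown and may not apply to his gene, which is why he needs to look.

We recommend repeating the competition simultaneously in 10% non-immune, compatible serum and 0.5% AlbuMAX II, prepared from a common base with matched erythrocytes. He should grow clone and parent separately in each for two cycles before combining synchronized rings equally. Replicate wells should be sampled at the start and through seven or eight successive cycles.

With knockout fraction p from a calibrated assay, each well's cost is the negative slope of ln[p/(1−p)] against cycle, omitting unquantifiable points. He should report each medium and test whether the slopes differ. Until then, the draft can say only that no cost was detected in AlbuMAX.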